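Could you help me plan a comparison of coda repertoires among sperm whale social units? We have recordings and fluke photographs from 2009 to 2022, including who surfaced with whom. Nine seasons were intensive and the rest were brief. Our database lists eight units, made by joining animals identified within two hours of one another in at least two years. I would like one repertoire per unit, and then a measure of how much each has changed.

Settle whose repertoire you are measuring first. Your database adds links and never drops them, so one listed unit could be two that slowly joined, or matrilines that often travel separately. A shift in who was recorded could then look like vocal change. Such sets can share many links, so inspecting lone bridges will not protect you.

1. For each intensive season, calculate half-weight indices within units as 2x/(a+b). Here x is the days a pair shared a coordinated surface cluster, within about 40 metres, and a and b are their respective days identified.

2. Partition each season's network by eigenvector modularity. Take values over about 0.3 as suggesting subdivision.

3. Count the subsets' days together and apart, season by season.

4. Where separation gives way to sustained, almost constant company, keep the original units, give each its own repertoire, and note when they merged. Where company comes and goes, keep one unit with labelled modules.

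5. Compare repertoires with doubtful subsets combined and separated, since this distinction rests on few cases and has no tested cutoff.

Your brief seasons cannot establish that a unit was cohesive.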